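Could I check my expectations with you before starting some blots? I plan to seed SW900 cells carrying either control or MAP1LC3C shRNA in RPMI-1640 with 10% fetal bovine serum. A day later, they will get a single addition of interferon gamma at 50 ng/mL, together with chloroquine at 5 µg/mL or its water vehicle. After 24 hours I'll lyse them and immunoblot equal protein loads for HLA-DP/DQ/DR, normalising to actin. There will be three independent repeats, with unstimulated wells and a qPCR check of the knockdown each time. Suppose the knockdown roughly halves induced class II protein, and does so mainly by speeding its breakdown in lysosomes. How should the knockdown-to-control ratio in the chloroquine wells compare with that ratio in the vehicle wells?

Let's start with what a chloroquine block relies on. It is usually applied to cultured cells with acidic lysosomes, in near-neutral medium that lets the weak base enter and become trapped, and to proteins that turn over appreciably during treatment. SW900 cells in fresh RPMI should meet the first two conditions. Your supposition supplies the third, since breakdown is fast enough to halve the protein within a day.

Is our dose enough? As the diphosphate, 5 µg/mL is about 10 µM. That is at the low end of the usual range, but chloroquine concentrates heavily in lysosomes and is present before the induced class II is made. It would have to be nearly inactive to leave the ratio unchanged, and partial inhibition is much likelier. Accumulation of LC3B-II or p62 in both lines would confirm that it acted.

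Chloroquine could also dampen the interferon response, but a similar proportional effect in both lines cancels in our ratio.

So we expect the ratio to rise from about 0.5 in vehicle towards 1 in chloroquine, because the knockdown cells have more degradation to lose. It will probably stop short of 1, since the block may be incomplete and lysosomal breakdown explains only most of the deficit.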